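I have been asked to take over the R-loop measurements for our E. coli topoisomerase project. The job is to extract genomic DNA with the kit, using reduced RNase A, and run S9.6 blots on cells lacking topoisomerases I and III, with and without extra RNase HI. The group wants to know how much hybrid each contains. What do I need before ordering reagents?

These spots arise wherever the antibody binds, and it binds double-stranded RNA that escapes RNase A as well as hybrids. That RNA signal is heaviest in the mutant without extra RNase HI, so I cannot take rescue as proof of what a spot contains. I need RNase III on my order. I will split each preparation in two, digest both halves with RNase III, and add RNase HI to only one. After cleanup, I will blot equal amounts together and report just the signal that the added RNase HI eliminates.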